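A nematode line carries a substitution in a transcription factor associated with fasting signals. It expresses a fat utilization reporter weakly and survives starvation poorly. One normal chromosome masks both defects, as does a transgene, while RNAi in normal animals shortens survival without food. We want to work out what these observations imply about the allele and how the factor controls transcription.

Let a promoter produce B when vacant, R when repressed and A when activated, with R < B < A. If the factor occupies it a fraction q of the time, and signaling makes a fraction p of bound factor activating, a simple model gives:

E = (1 − q)B + q[pA + (1 − p)R].

A null sets q = 0, giving B. An unswitchable protein sets p = 0, giving B − q(B − R). If survival demands expression well above B, both animals fare badly. If normal protein displaces the unswitchable form, both alleles can be recessive and rescuable. The observations therefore cannot separate them.

Now lower q. Expression stays constant for a protein that never binds, but rises toward B for an unswitchable one. Hence the decisive test is verified knockdown in the mutant, against empty vector, with wild type treated in parallel. Brightening reveals active repression.

In fed wild type, intermediate p can give E near B, making nulls look normal. Therefore compare endogenous targets in nulls and wild type both fed and fasted, looking for lost induction.

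Finally, eliminating upstream signaling sets p = 0. If also deleting the factor restores basal expression, that result and lost induction together support a switch.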